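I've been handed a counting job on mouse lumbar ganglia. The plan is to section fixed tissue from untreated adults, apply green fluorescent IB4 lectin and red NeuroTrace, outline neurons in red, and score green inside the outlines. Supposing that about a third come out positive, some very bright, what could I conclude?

Selecting on one signal makes me ask whether injury could have erased it. Cultured cells killed by a reporter virus stop fluorescing and get scored as uninfected. Likewise, after high-dose intrathecal AAV9-GFP, some bright neurons lose NeuroTrace, probably through overexpression, and others become replaced by satellite cell nodules.

But that requires something to stress living cells. These mice receive nothing, and the green label goes on after fixation. Brightness reflects lectin binding and places no burden on the neuron.

I could conclude that about a third of the sampled neurons bind IB4. I'll outline those with visible nuclei on NeuroTrace, use one green threshold throughout, and report a percentage per mouse.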